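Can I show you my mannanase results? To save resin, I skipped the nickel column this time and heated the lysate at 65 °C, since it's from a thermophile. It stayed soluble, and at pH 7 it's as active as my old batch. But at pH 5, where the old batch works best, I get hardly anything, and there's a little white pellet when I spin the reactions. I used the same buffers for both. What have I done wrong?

Most likely, your heated preparation is precipitating at pH 5, even though it's soluble at pH 7. Leftover host proteins and nucleic acids may be taking your mannanase with them, or heat may have subtly damaged it. Nickel purification from unheated lysate avoids both. Elute near neutral pH, desalt as before and acidify only in the reaction.

To confirm, bring a little heated lysate to pH 5 without substrate, incubate as for your assay, spin, resuspend the pellet at pH 7, and assay both fractions at pH 7.

- If the activity is in the pellet, nickel may rescue this batch, provided heat hasn't damaged it. The resin can be stripped and recharged.
- If it stays in the supernatant, suspect an inhibitor acting at low pH, and desalt the lysate.
- If neither is active, a host acid protease or irreversible aggregation is possible, so go back to nickel.

To stay resin-free, try 0.1% polyethyleneimine in 0.5 M NaCl to remove nucleic acids, followed by ammonium sulfate precipitation and dialysis. Repeat the pH 5 check on any rescued material.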